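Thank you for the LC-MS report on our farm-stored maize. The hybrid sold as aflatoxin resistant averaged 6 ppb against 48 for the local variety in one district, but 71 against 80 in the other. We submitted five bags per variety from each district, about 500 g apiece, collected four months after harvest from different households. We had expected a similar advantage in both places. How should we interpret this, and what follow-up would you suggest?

The results suggest an advantage for the hybrid in the first district and show no clear difference in the second, but they don't establish that its resistance failed there. My first suspicion is variation in household drying and storage, compounded by sampling error. Aflatoxin is concentrated in a few kernels, so 500 g samples from one store can differ severalfold, and one bag can dominate a mean of five.

Resistance is also partial and mainly selected to limit contamination in the field. Grain stored damp or damaged by insects can lose that advantage within four months. Hot stores may add to this, since kernel resistance can weaken around 35°C while the fungus still makes plenty of toxin in damp grain, though this hybrid may not respond that way. Alternatively, drought and heat during grain filling may have overwhelmed it before harvest, or some households may have grown recycled seed or mixed their grain.

Start with the individual bag results. One or two extreme values would point to sampling or particular stores, while consistently high values suggest a district-wide cause. Then ask the households about seed source, drought, harvest rain, drying, pests, containers and how hot their stores get.

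Next season, I would recruit 15 to 20 households per district to grow both varieties from verified seed and store them separately under the same conditions. Sample at harvest and after four months, recording moisture and insect damage, and log grain temperature in a few stores per district. Combine at least ten scoops from throughout each lot into about 5 kg, and grind it all before subsampling. High levels at harvest call for field measures, such as timely planting and atoxigenic biocontrol. A later rise calls for drying to 13% moisture or below and hermetic bags. If the second district's stores run hotter, have a lab inoculate intact, living kernels of both varieties at 31°C and 35°C to see whether the advantage holds. If funds are tight, keep the pairing and use quantitative strips, confirming a subset by LC-MS.

Meanwhile, three of the four averages exceed common food limits of 10 to 20 ppb. Please tell the affected households that grain above the local limit should not be eaten, especially by children, or fed to dairy animals or young poultry. Sorting helps but needs a retest, and ordinary cooking won't make it safe.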